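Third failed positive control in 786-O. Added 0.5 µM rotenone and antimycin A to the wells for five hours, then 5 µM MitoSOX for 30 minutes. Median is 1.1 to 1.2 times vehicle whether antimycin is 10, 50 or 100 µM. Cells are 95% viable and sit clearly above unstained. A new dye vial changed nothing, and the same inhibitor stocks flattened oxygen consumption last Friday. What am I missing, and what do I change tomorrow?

My best bet is the glucose in your medium. In glycolytic cells like 786-O, hours of rotenone plus antimycin can barely raise MitoSOX unless glucose is removed, probably because it supplies ATP and NADPH for antioxidant defenses. This doesn't hold everywhere, so check it tomorrow:

1. Rinse twice with warm PBS and add glucose-free DMEM with normal glutamine and cystine, ideally with dialyzed serum. Add glucose back to half the wells.
2. In each medium, give vehicle or 0.5 µM rotenone plus antimycin for five hours. Try 10 and 100 µM antimycin, keeping the lower if it works to limit off-target effects.
3. Stain at 37 °C in glucose-free buffer (standard HBSS contains glucose). Compare your usual staining with 1 µM for 20 minutes, since 5 µM can spill into the cytosol and nucleus, raising your baseline.
4. Wash, add a viability dye and read promptly. Compare live single-cell medians after subtracting unstained background.

If the inhibitors work only without glucose, that's your positive control. I would hope for twofold or better. Put a drop of the vehicle cells under a microscope too, because bright nuclei reveal overloading in a minute.

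The next suspects are rotenone cutting off the electrons that antimycin needs to make superoxide, and five hours of blockade lowering the membrane potential that MitoSOX needs to enter mitochondria. To test both, load untreated cells with 1 µM dye, wash and split into vehicle, 10 µM antimycin alone, and antimycin plus 0.5 µM rotenone. Keep them warm and dark, and read at 15, 30 and 60 minutes. Include one vehicle and antimycin pair with the dye left in, in case washing leaves too little to oxidize. If antimycin alone beats the combination, drop the rotenone. If both work, use the short treatment.

If everything stays flat, run the same protocol alongside HeLa or HEK293 cells. 786-O cells lack VHL and respire relatively little, though they can give a large response. Should only the other line respond, try MitoParaquat, which generates matrix superoxide by redox cycling, or switch to PRDX3 dimers on a nonreducing blot of NEM-blocked samples, which report mitochondrial peroxide without depending on dye uptake.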